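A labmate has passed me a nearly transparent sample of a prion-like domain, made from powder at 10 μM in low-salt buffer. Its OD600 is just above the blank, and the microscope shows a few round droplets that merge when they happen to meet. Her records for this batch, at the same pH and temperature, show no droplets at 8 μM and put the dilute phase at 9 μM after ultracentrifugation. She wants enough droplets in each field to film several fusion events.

I should raise the concentration, starting with 20 μM. Before deciding, I considered whether the weak signal could be misleading. That happens when a sticky domain is dissolved far above saturation and gets trapped as minute, nonmerging droplets that scatter poorly. In that state, adding buffer can help more than adding protein.

Here saturation has been measured independently at 9 μM, and the sample is only 1 μM above it. It is clear because there is very little dense phase, and a twofold dilution would simply dissolve the droplets. The ordinary reading is right.

At equilibrium, droplet volume scales with total concentration minus saturation concentration. Moving to 20 μM takes that excess from 1 to 11 μM, so I expect roughly ten times as much condensed material and many more encounters. I will make the new sample in her buffer, confirm that the extra powder has not moved the pH, and image it at the same age. If each field offers several merging pairs, I will film them and give her that recipe.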